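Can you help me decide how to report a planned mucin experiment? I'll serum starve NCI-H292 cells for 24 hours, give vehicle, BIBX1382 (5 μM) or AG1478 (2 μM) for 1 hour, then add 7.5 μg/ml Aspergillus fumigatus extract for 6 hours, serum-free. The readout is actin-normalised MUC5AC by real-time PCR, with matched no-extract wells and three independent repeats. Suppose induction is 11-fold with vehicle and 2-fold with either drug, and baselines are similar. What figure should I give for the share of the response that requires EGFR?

I first need to define the response, which is the rise above baseline. With vehicle that is 11 − 1 = 10 baseline units, and with either drug it is 2 − 1 = 1. The drugs therefore remove nine of ten units. Comparing 2 directly with 11 would give 82%, but that counts basal expression as part of the response. Because the baselines are similar, the fold changes share a scale and the subtraction is fair.

Next I wonder whether these micromolar doses could be acting through something besides EGFR. Both are well above the concentrations that inhibit the purified kinase, and some effect on related ErbB receptors is possible. But competition with cellular ATP raises the dose needed, and these are ordinary concentrations for cell work. To overturn the reading, both compounds would have to hit another target that carries much of the induction, and do so to the same extent. They are related ATP-site inhibitors, so their agreement isn't fully independent evidence, but EGFR is their strongest shared target and a well-established driver of MUC5AC in NCI-H292 cells. The unchanged baselines also argue against general toxicity or transcriptional shutdown. I consider an off-target explanation unlikely.

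I would report about 90%, worded as: "EGFR inhibition with either BIBX1382 or AG1478 reduced extract-induced MUC5AC mRNA above baseline by approximately 90% at 6 hours, from 11-fold to 2-fold induction." I'd calculate that percentage for each drug within each repeat and give the mean and spread. It is the share that requires EGFR activity under these conditions, and other pathways may be required for the same share. The remaining 10% could reflect either incomplete inhibition or an EGFR-independent route.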